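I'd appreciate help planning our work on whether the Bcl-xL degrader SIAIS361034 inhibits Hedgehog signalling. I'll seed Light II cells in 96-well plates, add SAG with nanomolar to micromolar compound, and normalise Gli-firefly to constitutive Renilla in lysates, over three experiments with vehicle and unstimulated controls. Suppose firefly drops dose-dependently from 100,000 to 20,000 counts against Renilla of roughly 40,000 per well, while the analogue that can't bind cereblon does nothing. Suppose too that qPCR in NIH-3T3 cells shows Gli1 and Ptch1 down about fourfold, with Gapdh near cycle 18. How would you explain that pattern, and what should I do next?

That pattern indicates real, cereblon-dependent inhibition of Hedgehog signalling, most likely through Bcl-xL degradation. Your next step is to establish that link to Bcl-xL.

Removing a survival protein could lower a reporter simply by killing or sickening cells, but then Renilla from the same wells should fall too. An 80% loss of signal through cell death would take it to roughly 8,000 counts. It stays near 40,000, so the normalised ratio falls fivefold, from 2.5 to 0.5. The fourfold drop in endogenous Gli1 and Ptch1 against steady Gapdh agrees with this and rules out a purely luciferase artefact. The inactive analogue points to a requirement for cereblon recruitment.

Fit an IC50 using the unstimulated wells as the baseline, and blot Bcl-xL over the same doses to see whether depletion tracks inhibition. Then test whether Bcl-xL knockdown reproduces the effect and whether degradation-resistant Bcl-xL rescues it. To place the block within the pathway, see whether inhibition persists when you activate signalling below Smoothened by Sufu loss or Gli expression.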